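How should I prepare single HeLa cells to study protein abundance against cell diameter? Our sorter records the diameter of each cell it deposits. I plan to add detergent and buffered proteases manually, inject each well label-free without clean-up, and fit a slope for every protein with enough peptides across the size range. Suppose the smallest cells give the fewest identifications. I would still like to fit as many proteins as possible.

Your slopes can only use peptides that get identified, and your planned mix gives up a whole class of them. When single HeLa cells are digested manually with nothing to break disulfides, the cysteine peptides don't show up. Dithiothreitol (DTT) in the mix fixes that without any alkylation. Think in terms of a fifth more precursors overall and a considerably smaller increase in proteins, for the same amount of pipetting.

Use the following for every cell in the size series.

1. Combine trypsin (10 ng/µL), Lys-C (5 ng/µL), dodecyl maltoside (0.05%) and DTT (250 µM) in 30 mM triethylammonium bicarbonate at pH 8.5. Leave iodoacetamide and other alkylating agents out.

2. Digest under your normal conditions.

3. Finish by adding acid, such as 1 µL of 1.5% formic acid to a digest of around 4 µL, then keep the plate cold and inject directly. The thiols are never permanently blocked. Acid likely slows their reoxidation, but the remaining DTT and low temperature may also be what protects them, so preserve all of those conditions. A workflow that later returned the peptides to neutral or basic pH would call for ordinary alkylation.

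4. Tell the search engine that cysteine is unmodified. If the common default of fixed carbamidomethylation stays on, the cysteine peptides will never reach your abundance table, however well the chemistry works.

5. Check the payoff before the main run, as it isn't the same in every lab. For this step, pick cells from a narrow diameter window, because larger cells contain more protein and could pass for a better preparation. Process them on one plate with and without DTT, randomize the injections and search without matching between runs. Compare cysteine precursor, total precursor and protein counts.

For the scaling experiment itself, open up the diameter window again and use one mix throughout, with DTT as your default.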